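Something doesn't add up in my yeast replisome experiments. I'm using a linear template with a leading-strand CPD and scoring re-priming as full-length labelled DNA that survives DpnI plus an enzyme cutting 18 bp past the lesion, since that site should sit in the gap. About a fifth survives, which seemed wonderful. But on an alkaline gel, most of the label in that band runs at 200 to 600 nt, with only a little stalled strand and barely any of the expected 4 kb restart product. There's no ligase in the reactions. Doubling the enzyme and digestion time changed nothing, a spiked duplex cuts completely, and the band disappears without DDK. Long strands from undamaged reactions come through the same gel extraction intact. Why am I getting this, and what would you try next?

Your resistant band is probably mostly lagging-strand daughters. Without ligase, they are full length on a native gel but release 200 to 600 nt Okazaki fragments in alkali. Some resist cutting this close to the lesion, possibly because of a gap or RNA primer at the site. They would also be DDK dependent and survive DpnI, so a fifth is not your re-priming frequency.

The less likely alternative is repeated, short re-priming on the leading strand. However, each such molecule should carry a stalled strand, and you see little of that, although you should correct its signal for length.

First, widen the cutting window, since re-priming gaps can extend well beyond your site. Add two unique sites, engineered if necessary, at roughly 50 and 85 bp as starting points. Digest with DpnI plus the nearest one, two or all three enzymes, with undamaged template alongside. Choose the shortest window that removes the Okazaki signal but keeps both stalled and 4 kb strands, which should require the lesion. Shorter gaps are lost, so this gives a lower bound.

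If background remains, repeat both templates with Fen1 and Cdc9 ligase, including Pol delta if it is absent. Maturation should make lagging daughters cuttable while leaving the gap at the CPD. Lower salt with Pol delta may also help. Alternatively, fill gaps in the purified products with T4 DNA polymerase and cold dNTPs before digestion, since it should stall at the CPD.

If short strands persist only with damage, use strand-specific probes downstream of the lesion to assign them. Score re-priming from the 4 kb product relative to total stalled strand before enrichment, correcting for length and recovery. It may really be rare, as yeast leading-strand re-priming is inefficient. Lowering RPA is worth trying to increase it.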